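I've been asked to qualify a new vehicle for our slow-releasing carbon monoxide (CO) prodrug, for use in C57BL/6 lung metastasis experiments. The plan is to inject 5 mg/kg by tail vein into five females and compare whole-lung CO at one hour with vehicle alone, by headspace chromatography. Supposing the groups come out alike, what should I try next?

Before changing anything, I should ask what that comparison could see. It lumps the quantity I'm altering with a bigger one that I'm not. A response confined to one portion of a measurement shrinks when expressed against the whole. Heat measurements of bacterial growth have a related weakness: an additive can hit one metabolic phase hard, while a single growth rate, itself merging effects that cancel, hardly moves.

In my case, the unaltered portion is endogenous CO, roughly 8–9 pmol/mg, and it probably obscures what the prodrug supplies. With a standard deviation of 1.5, detecting an extra 1 pmol/mg would take about 36 mice per group. Similar readings from five wouldn't show failed delivery, and I might abandon a good vehicle or escalate for nothing.

So I won't raise the dose until lung CO moves, because effective dosing may never move it measurably. I'll confirm that the formulation is tolerated, then give tumor-bearing mice 5 mg/kg three times weekly for two to four weeks. Controls will get CO-depleted product in the same vehicle, with about six mice in each group. Tolerability and slower metastatic growth on weekly imaging will decide whether this regimen goes forward.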